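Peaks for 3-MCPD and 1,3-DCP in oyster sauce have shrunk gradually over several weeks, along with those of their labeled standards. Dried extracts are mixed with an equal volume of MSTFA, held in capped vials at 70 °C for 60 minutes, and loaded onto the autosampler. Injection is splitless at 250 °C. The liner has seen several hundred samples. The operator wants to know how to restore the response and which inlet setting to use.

Replace the liner and septum, and leave the inlet at 250 °C. A slow decline over hundreds of food extracts points first to ordinary fouling or a leak.

Inlet heat is a suspect when MSTFA and underivatized extract are injected together and must react in the liner. The reagent, boiling near 130 °C, is then probably lost too early, and about 100 °C may work better. Findings on that vary among labs, so anyone injecting that way should check with a temperature scan. These samples, however, have already spent an hour with the reagent at 70 °C. Their reaction is over before injection, and the inlet only has to vaporize and transfer the products.

Continue with normal maintenance. Leak-check the inlet, then inject a freshly derivatized standard and compare its absolute areas with earlier records. If they remain low, trim the front of the column, check the detector tune and try a new ampoule of MSTFA, which is spoiled by moisture. Keep vial septa unpierced until analysis. Once response returns, run a blank and a reporting-limit spike, and resume.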